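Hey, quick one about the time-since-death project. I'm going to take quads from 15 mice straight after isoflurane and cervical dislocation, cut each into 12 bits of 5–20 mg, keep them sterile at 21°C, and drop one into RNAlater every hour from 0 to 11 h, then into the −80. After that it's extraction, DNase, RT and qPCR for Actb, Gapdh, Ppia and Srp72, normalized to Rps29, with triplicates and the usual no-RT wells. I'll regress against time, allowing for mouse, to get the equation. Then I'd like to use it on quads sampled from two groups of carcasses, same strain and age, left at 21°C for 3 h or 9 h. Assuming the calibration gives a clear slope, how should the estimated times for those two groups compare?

The equation is built on excised pieces and applied to muscle left in the body, so the issue is how differently those two settings run the same clock.

Temperature is the clearest difference. A 5–20 mg piece reaches 21°C within minutes, whereas a mouse carcass takes a few hours. If decay roughly doubles per 10°C and the excess body heat falls with a time constant of about an hour, the carcass gains roughly an hour of apparent age. Most of that accrues before 3 h, so it shifts both groups similarly and largely drops out of their difference.

Cutting also damages fibres and exposes them to air, and small pieces can dry unless kept in closed tubes. These effects could change the slope. However, both preparations lose their circulation at death and degrade RNA mainly through their own enzymes. Sterility makes little difference, since gut bacteria are unlikely to colonise the quadriceps substantially within 9 h at this temperature. Normalising to Rps29 also removes losses shared by all transcripts, although not changes in their relative decay. A 25% rate mismatch would turn the six-hour gap into 4.5 or 7.5 h. Erasing or reversing it would require the relative decay seen in the pieces to be nearly absent or inverted in the carcass, and nothing here suggests that.

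Given a clear calibration slope, the 9 h group should therefore come out distinctly later than the 3 h group, by roughly six hours. Means near 3 and 9 h are the reasonable expectation, possibly each about an hour high because of slower cooling. Individual estimates will scatter more, since a new mouse has no baseline of its own. Both times lie inside the calibrated range, and these known-time carcasses will directly measure any offset or slope correction needed.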